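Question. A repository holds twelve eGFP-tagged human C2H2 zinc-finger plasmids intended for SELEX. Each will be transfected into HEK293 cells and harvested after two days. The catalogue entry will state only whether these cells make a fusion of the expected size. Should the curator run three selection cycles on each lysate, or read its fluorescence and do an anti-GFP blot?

Model answer. The second option inspects a product without making it work. Such inspections overstate success whenever the claim concerns a later, harder task, since material can be present and still fail it. In zinc-finger SELEX, bright lysates with correct bands often yield no motif, which is why wheat germ extract, successful about half the time against one in six, is the first choice for motif discovery.

Many of these lysates might likewise fail in selection, but that could not change the catalogue entry. A fusion of the right size has been made whether or not it selects DNA. Indeed, selection would wrongly mark well-expressed clones as failures.

The curator should therefore read fluorescence against untransfected cells, run the blot, and compare each band with the predicted mass, including the tag. No selection is needed.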